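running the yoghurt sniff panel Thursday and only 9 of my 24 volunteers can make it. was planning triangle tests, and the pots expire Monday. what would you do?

I'd run Thursday with the nine and offer ten-minute drop-in slots through Friday, aiming for at least 18 people overall. Nine alone will only reliably catch a large difference. Keep sealed pots refrigerated and prepare each session identically.

If nobody else can come, you have these options:

- Give each person three triangles with fresh codes and short breaks. This would be my choice, but use a beta-binomial analysis, since repeats aren't independent.
- Use tetrads, where people sort four cups into two pairs. These are usually more sensitive, with the same one-in-three guessing rate.
- If you know which note should differ, ask which of two cups smells more strongly of it. This is more sensitive still.

With one triangle or tetrad each, significance at 5% takes 6 correct out of 9, 8 of 12, 9 of 15 or 10 of 18. Falling short won't show that the yoghurts smell the same.

Put about 20 g in lidded, opaque cups with three-digit codes, balance the serving orders and allow 30 minutes at room temperature for the aroma to build. Give everyone their own cups, as the first sniff depletes the headspace. If you might want instrumental analysis later, freeze a few spare pots on Thursday.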